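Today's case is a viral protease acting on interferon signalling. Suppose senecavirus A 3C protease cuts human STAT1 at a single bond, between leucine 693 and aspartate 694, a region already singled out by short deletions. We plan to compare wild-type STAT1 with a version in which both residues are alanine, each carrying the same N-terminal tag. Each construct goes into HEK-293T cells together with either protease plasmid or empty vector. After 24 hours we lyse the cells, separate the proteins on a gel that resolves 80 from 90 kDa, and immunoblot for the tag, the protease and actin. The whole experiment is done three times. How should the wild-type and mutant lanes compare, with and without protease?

Let's start by drawing STAT1 as a bar of 750 residues, running at about 90 kDa, with our tag on the left. Cutting after leucine 693 removes 57 residues, roughly 6–7 kDa. The large piece keeps the tag and should run in the low 80s, which our gel can resolve. The small piece has no tag, so we won't see it.

Now we change both residues flanking the bond to alanine. Could that block cleavage by refolding the region or burying the bond, rather than by removing what the protease recognises? In principle it could, but this site lies just beyond the SH2 domain, in the flexible stretch leading to tyrosine 701. Two alanines are unlikely to create a stable structure that hides it. More importantly, either mechanism gives us the same lanes. The distinction would matter for a detailed claim about recognition, and the deletions already give us separate support for the location.

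We should also ask whether the protease might cut the mutant anyway, either between the alanines or nearby. To change our reading, that cleavage would have to be efficient enough to give a comparable band. We are starting from a single cut site and replacing the side chains on both sides of it, so a trace is possible, but substantial cleavage is unlikely.

So we expect wild-type STAT1 with empty vector to give one full-length band near 90 kDa, plus a little for the tag. With protease, that band should weaken and a second tagged band should appear roughly 6–7 kDa lower, although cleavage need not be complete. The mutant should give just the full-length band both with and without protease, with little or none of the lower product. Protease should be detected at similar levels in both lanes that received its plasmid, and actin should be even throughout. That pattern would support cleavage at the 693–694 bond.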